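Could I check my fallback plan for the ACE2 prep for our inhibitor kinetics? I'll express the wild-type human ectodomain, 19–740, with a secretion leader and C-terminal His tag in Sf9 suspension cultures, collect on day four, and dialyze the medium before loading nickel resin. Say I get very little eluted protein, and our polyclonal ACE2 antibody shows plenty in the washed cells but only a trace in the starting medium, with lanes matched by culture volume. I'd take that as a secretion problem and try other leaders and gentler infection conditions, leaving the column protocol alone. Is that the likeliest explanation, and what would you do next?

Plenty of protein in the cells and little in the medium would normally mean poor export. For that to be wrong, ACE2 would have to be secreted well and then lost or overlooked, so let me see whether your observations allow that.

Insect medium can strip nickel or interfere with binding, but you dialyze it, and the shortage is already present in the starting medium. A clipped or buried His tag would hurt capture, yet a polyclonal against ACE2 should still detect the protein. Matching lanes by culture volume also removes the usual illusion created by comparing a concentrated pellet with dilute supernatant.

Could secreted protein remain stuck to the cells? Your construct ends around the start of the transmembrane segment and lacks the anchor. It retains the collectrin-like dimerization region, but I see no good reason for that to tether it to washed Sf9 cells. Degradation in the medium is more plausible, since baculovirus cultures release proteases by day four. However, it would have to erase most of the polyclonal's epitopes, and it would not by itself explain the large cellular pool.

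Retention explains both observations more simply. Late infection compromises the secretory pathway just as strong expression loads it with a large, disulfide-bonded glycoprotein. ACE2 ectodomain can be secreted from insect cells, so I would expect room for improvement, although the bottleneck could be folding as easily as the leader.

So yes, I am fairly confident that poor secretion would be the likeliest explanation, and I would go ahead with your fallback. Compare your leader with gp67 or honeybee melittin in small cultures at a lower multiplicity of infection, sampling cells and medium at 48, 72 and 96 hours. Scale up whichever gives the most ACE2 activity in the medium, and leave the column protocol alone.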